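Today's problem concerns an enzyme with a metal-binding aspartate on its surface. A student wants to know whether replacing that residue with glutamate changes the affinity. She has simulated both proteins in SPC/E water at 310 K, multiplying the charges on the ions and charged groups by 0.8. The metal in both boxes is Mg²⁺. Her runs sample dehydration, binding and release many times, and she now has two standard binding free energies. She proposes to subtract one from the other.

When oxygen atoms coordinate them, Ca²⁺ appears to keep more of its charge than Mg²⁺ does. A charge factor of 0.8 can therefore describe magnesium at a carboxylate acceptably while binding calcium too weakly. Compare those two metals under that one factor, and you may see a false magnesium preference of about 3 kJ/mol. Such a comparison requires calibrating each ion against acetate first.

Now look at what is in her boxes. Both contain magnesium. No calcium free energy enters her subtraction, so calcium underbinding cannot distort it. The factor she chose is a reasonable one for her ion, and she should keep it for both proteins.

So she goes ahead. She calculates ΔΔG° = ΔG°(glutamate variant) − ΔG°(original), using the same definition of the bound state for each. A negative answer means that the replacement strengthens binding in her model. She estimates the uncertainty from independent runs, as she would for any free energy, and reports a change if the difference clearly exceeds that uncertainty.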